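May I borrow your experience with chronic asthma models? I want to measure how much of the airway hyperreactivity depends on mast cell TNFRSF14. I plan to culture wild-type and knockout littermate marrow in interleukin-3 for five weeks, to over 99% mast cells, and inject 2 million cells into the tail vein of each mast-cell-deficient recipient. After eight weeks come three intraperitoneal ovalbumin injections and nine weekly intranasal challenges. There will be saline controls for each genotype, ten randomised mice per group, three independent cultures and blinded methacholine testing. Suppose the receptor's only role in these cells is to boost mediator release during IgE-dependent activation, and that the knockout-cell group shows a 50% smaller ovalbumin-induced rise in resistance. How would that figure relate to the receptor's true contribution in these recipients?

The detail I notice is the tail vein injection. The cells have to reach the lung, survive and mature there, and the numbers that do so vary between mice. If knockout cells settled less well, part of your 50% would reflect having fewer mast cells, and you would overestimate the signalling contribution.

What would make that happen? The receptor would have to affect homing, survival or maturation, or the two preparations would have to differ consistently in quality. You have supposed that its only role is to boost release during IgE-dependent activation, which excludes the first route, and engraftment takes place over eight weeks before any ovalbumin is given. As for the second, the cells come from littermates, are grown identically to over 99% purity and are injected in equal numbers. With three independent cultures and randomised recipients, chance differences in engraftment should add scatter without favouring either genotype.

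Mast cell numbers could still diverge during the nine weeks of challenge, because stronger mediator release can drive more inflammation and more local mast cell expansion. But that would be a consequence of the receptor's activity, so it belongs in the contribution you want to measure.

So I would take the figure at face value. Subtracting each genotype's saline baseline isolates the ovalbumin-induced rise, and comparing those rises estimates how much is lost without the receptor. About half of the induced hyperreactivity in these recipients depends on mast cell TNFRSF14, including its downstream effects, with no reason to expect a systematic overestimate or underestimate. The other half comes from mast cell activation that proceeds without the boost and from pathways that need no mast cells. Report the 50% with its confidence interval, since a ratio of differences from ten mice per group will be fairly imprecise.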